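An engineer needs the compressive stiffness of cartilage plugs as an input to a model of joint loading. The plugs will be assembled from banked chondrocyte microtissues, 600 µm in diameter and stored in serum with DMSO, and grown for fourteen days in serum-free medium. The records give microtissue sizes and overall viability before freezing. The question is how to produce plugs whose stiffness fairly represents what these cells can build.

Stiffness depends on matrix throughout a plug, including its joints, and every joint begins as two microtissue surfaces. Direct dilution into serum-free medium can kill cells at those surfaces, presumably because the osmotic pressure exerted by proteins collapses.

Consider what a viability count would register. At uniform cell density, killing a shell of thickness t on a sphere of radius R leaves a living fraction of (1 − t/R)³. Taking t = 10 µm and R = 300 µm gives 90%, although every contact face is dead. Fusion buries those faces as persistent, glycosaminoglycan-poor seams, so a stiffness measurement could partly reflect thawing damage.

It follows that DMSO should leave while protein stays high. After thawing at 37 °C, wash each 1 mL vial in 10 mL of DMSO-free medium with 90% serum. Then lower serum to 50% and 10%, for five minutes each, before washing and resuspending without serum. Keep every solution warm.

The mechanism is unproven and the evidence limited. Before mechanical testing, compare surface death and Alcian blue staining across stepped, directly diluted and never-frozen samples.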